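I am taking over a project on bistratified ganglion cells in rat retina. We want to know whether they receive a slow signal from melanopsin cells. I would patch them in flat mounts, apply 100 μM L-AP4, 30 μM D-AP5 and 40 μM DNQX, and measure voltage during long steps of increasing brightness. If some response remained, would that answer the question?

It would not be enough. In mouse R-cells, this combination leaves an OFF-driven hyperpolarization that the GluK1 antagonist ACET mostly removes. That has not been established for my rat cells, and outcomes vary between labs, so I will test for it before choosing a bath.

I will go from control medium to L-AP4 alone, watching for an unmasked OFF response, and then to all three drugs. Using 15-second steps at around 11 to 13.5 log photons/cm²/s, I will compare the floor of the trace in the closing five seconds with baseline and note any offset bursts. A dip that ignores brightness would suggest OFF input, while a slow rise that scales with brightness would fit melanopsin.

After ten more minutes I will retest. If anything remains, I will apply 1 μM ACET, with other cells left in three drugs as time controls.

If healthy cells are already flat, I will keep the original bath and the wait. If ACET makes no difference to a response, I will pursue other sources, including melanopsin. If it reduces the response more than time alone does, it goes into every subsequent experiment.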